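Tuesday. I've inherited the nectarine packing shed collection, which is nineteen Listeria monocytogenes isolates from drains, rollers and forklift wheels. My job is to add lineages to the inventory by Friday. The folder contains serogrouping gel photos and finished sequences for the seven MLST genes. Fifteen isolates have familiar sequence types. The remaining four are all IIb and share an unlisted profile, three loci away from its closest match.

The fifteen I can simply look up. I'm tempted to call the others lineage I, but their band only shows ORF2819, which some lineage III strains have too. In a fruit shed, I can't dismiss that lineage as rare. Nor does a new profile prove it.

So I need ancestry from the sequences. I'll string the seven genes together, align them with references spanning all four lineages, and draw a neighbor-joining tree. A clear cluster decides the entry, with IIb noted separately. Shaky support or conflicting loci means "unconfirmed" until I have a genome.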